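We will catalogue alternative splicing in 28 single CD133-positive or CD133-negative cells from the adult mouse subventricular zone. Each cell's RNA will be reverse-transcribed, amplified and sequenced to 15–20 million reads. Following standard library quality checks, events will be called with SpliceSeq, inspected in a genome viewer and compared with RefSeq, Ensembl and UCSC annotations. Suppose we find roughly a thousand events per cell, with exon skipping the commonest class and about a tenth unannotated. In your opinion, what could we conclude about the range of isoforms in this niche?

The natural reading is that cells in this niche use a wide range of isoforms, with exon skipping predominant, as is usual in mammals, and with a modest share missing from current annotations.

That could be undone if reverse transcription and amplification had manufactured many of the events. Template switching and PCR chimeras can join sequences that were never adjacent in an RNA. To change the overall picture, however, they would have to reproduce real exon boundaries on a large scale. Such joins tend to form at short repeats or other stretches of shared sequence, and seldom coincide exactly with splice sites. SpliceSeq works from splice graphs of known gene structures, and about nine tenths of your events match independent annotations. Even if every unannotated event were false, roughly 900 per cell would remain. Amplification distorts isoform proportions far more readily than it invents recognised junctions, and a catalogue depends little on those proportions.

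The natural reading therefore holds. You could conclude that the sampled cells express a diverse repertoire of splice variants, dominated numerically by exon skipping, with roughly a hundred candidate new events per cell. Those with canonical splice sites that recur in several cells are the strongest, and any singled out for further work can be confirmed by RT-PCR. With 28 cells and incomplete capture of each cell's RNA, the catalogue will cover only part of the niche's full range.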